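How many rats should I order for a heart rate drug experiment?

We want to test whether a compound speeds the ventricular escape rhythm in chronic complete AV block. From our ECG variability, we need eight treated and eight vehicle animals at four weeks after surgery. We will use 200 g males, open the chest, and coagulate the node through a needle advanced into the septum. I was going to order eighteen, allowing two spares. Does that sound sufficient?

The energized needle in the septum is what will decide your numbers. It tends to stick and rip the heart on withdrawal. You could lose half your rats to hemorrhage, with few survivors staying blocked, so fix that before ordering.

Penetration is unnecessary. Round and polish a 0.8 mm wire, retract the right auricle with a swab, and touch the wire to the myocardial surface between the fat pad and aorta. Keep off the aorta itself, which a 2 mm tip will usually contact fatally. Apply coagulation current at 20 W for 5 seconds, and repeat once if conduction remains a minute later.

Then divide sixteen by the fraction of all operated rats that are alive and blocked at four weeks. Provisionally assuming three quarters gives 22, plus pilot animals. Findings differ among labs, so measure your own fraction first, using five-minute ECGs at one, two and four weeks. Reconfirm block around dosing, since returning conduction could mimic a drug effect and stability past four weeks is unestablished.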